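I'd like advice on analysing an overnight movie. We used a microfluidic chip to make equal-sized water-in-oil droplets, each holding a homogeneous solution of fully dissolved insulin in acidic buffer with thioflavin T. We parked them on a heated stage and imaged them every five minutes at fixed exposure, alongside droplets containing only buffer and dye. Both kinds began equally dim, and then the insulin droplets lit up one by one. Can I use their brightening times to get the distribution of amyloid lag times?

Yes, you can. Droplet brightness becomes an unreliable clock when the droplets are protein condensates. That dense phase makes thioflavin T glow from the outset, probably through its viscosity, and may look no different once fibrils form. Such samples need a bulk fluorescence half-time and electron microscopy. Your droplets are small containers of ordinary solution that start as dim as the blanks, so the usual image analysis applies.

1. Define time zero as the moment the stage reached temperature, and note the delay since you prepared the solution.
2. Correct the frames for camera offset and uneven illumination, and make sure the bright droplets do not saturate the detector.
3. Outline and track every droplet. Exclude any that merge, leave the field or shrink noticeably, since water loss raises the insulin concentration.
4. Measure the mean intensity across each whole droplet, and subtract the mean of the buffer droplets in the same frame.
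5. Apply one threshold throughout, such as five standard deviations above the early baseline. Record the lag time as the first crossing that persists for three frames. Vary the threshold modestly to see whether your conclusions depend on it.
6. Keep droplets that never light up in the analysis, treating their lag times as longer than the movie. Dropping them would make aggregation seem too fast.
7. Plot the fraction still dark against time as a Kaplan–Meier curve. Report the median if the curve falls that far, together with droplet volume, concentration and temperature.
8. Repeat with separately prepared solutions, and use the variation between runs to express uncertainty.

Each lag time includes both the wait for nucleation and the growth needed to reach your threshold, so label it as the time to detectable aggregation. Scatter between identical droplets is expected, because nucleation in small volumes is a random event.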